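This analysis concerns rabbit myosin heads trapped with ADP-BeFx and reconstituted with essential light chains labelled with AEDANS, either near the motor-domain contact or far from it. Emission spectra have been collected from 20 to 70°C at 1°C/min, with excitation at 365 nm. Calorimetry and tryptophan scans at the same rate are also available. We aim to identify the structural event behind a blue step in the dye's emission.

The assignment will rest chiefly on unheated spectra of each labelled chain, free and bound, in identical buffer. Free chain can emit about 5 nm bluer, so a blue step does not by itself demonstrate burial. That expectation rests on few spectra and will be checked at both sites. Each free chain will also be heated alone.

We will calculate L = I450/I535, normalize it, and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] for the midpoint T0.5 and width d. Midpoints will be compared with the first calorimetric transition and with motor-domain melting from tryptophan I320/I365.

As supporting checks, we will repeat the dye scans with an equal mass of αB-crystallin to delay aggregation. Aliquots heated without chaperone will be cooled and spun at 140,000 g for 20 minutes, and their supernatants run on gels.

We will report probable release accompanying regulatory-domain unfolding if free chain is bluer and shows no step, both sites track the first calorimetric transition, chaperone leaves the midpoint unchanged, and light chain remains soluble after heavy chain pellets. Matching free and bound spectra would exclude release as the sole cause. We will not infer whether unfolding precedes release.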